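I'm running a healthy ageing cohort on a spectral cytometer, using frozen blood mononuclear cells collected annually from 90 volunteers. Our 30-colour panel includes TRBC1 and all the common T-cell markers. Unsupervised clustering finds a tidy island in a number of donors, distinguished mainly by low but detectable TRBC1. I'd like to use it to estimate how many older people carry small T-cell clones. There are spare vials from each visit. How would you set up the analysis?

Treat the island as unclassified for now. A panel with TRBC1 but no TRBC2 can generate spurious dim subsets in healthy people, and extra colours do not remove that ambiguity. Your algorithm also grouped these cells by TRBC1, so their uniformity is as circular as it would be in a hand-drawn gate. Counting every island risks inflating your prevalence.

Thaw spare vials and add TRBC2 to the same staining mix. Include donors without the island, since they may also carry clones. After removing γδ cells, recluster with both TRBC channels withheld. For each phenotypic cluster containing at least 200 events, display the two isoforms against each other and compute TRBC2-positive events over TRBC1-positive events. Call restriction above 5.7 or below 0.18, provided background T cells resolve into two groups. These cutoffs may not transfer exactly to your instrument, so test them on known polyclonal controls.

Count a donor as a carrier only after this test or an independent clonality assay confirms it. List unresolved donors separately as indeterminate, even if their island recurs every year.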